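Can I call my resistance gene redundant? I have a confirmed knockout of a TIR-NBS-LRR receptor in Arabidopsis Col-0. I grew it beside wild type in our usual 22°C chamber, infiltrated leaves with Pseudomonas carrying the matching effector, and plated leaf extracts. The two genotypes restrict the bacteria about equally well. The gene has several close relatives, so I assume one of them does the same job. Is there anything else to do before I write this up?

What stands out is that all your data come from Columbia at 22°C. Backup resistance can work at that temperature and fail just above it, while the receptor you care about keeps working. Col-0 lacking RPS4 can resist DC3000(avrRps4) like wild type at 22°C yet be fully susceptible at 24°C. Part of the cover comes from SNC1, a temperature-sensitive resistance gene specific to Columbia. Retest slightly warmer before claiming fixed redundancy.

1. Grow and infect both genotypes at 22°C and at 24°C, in succession if you have one chamber. This step matters most. Avoid jumping to 28°C, where wild type can lose resistance too.

2. Log temperature at leaf height, and keep light and humidity constant. Use four-week-old plants, eight-hour days, 70% humidity and 90–140 µmol photons/m²/s.

3. Infiltrate each genotype with effector-carrying and empty-vector bacteria separately, at 5×10⁴ CFU/mL. Count on days 0, 2 and 4.

4. Calculate protection as mean log10 count with empty vector minus mean log10 count with effector. Wild-type protection minus knockout protection is the gene's nonredundant contribution at that temperature.

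5. Read the pattern. Equal, substantial protection suggests masking, so try slightly warmer. No protection in wild type suggests too much heat or a failed assay. Reduced empty-vector growth in the mutant indicates elevated basal defense. Confirm any difference in independent experiments.

6. To identify a backup, compare wild type, both single mutants and the double mutant at both temperatures. Consider SNC1 alongside your paralogs.

The 24°C window rests on one receptor in one laboratory, and results elsewhere are mixed, so let your own pilot decide whether it applies. Some backups also survive warming. Report every result with its temperature and accession. For now, you can say only that your gene was not detectably required in Col-0 at 22°C.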